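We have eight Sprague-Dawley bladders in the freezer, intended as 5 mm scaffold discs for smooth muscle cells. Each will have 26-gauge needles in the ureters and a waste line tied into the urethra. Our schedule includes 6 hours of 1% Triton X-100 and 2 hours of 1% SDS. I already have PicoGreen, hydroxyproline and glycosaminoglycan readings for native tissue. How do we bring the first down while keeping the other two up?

All three readings depend heavily on how fluid leaves the bladder. Urethral outflow lets it inflate, which can halve collagen, deplete glycosaminoglycans even further and leave double or triple the DNA compared with open drainage. Omit the waste line, slice off the apex and perfuse your schedule at 3 ml/min with the opening unobstructed. The wall should stay slack, so reopen or enlarge the cut at any sign of swelling. This has had little testing, so assay one scaffold against your native values before committing the rest.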